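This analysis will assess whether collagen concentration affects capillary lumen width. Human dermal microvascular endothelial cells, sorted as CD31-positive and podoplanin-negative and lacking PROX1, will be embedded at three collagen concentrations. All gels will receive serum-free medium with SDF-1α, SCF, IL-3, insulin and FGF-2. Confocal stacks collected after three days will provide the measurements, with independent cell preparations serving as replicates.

Lumen widths arise when embedded cells hollow out and join into tubes, so the medium must suit their lineage. Dermal lymphatic cells largely remain as apparently unstable cords on these factors, which is why they receive forskolin, IBMX, SB239063 and tubacin from seeding. The markers here identify blood endothelium, so the standard medium will be used unchanged. We will measure widths in cross-sections at preset coordinates, blinded to condition, and average them within each gel. Collagen concentrations will then be compared with cell preparation as a blocking factor.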